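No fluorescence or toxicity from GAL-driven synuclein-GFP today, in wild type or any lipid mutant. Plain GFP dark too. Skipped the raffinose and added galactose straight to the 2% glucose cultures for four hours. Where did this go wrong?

The glucose is almost certainly the problem. It represses the GAL promoter even when galactose is present, so nothing was induced. That explains the dark GFP control, and it means today's result says nothing about your lipid mutants.

Grow the strains overnight in selective medium with 2% raffinose, dilute to an OD600 of about 0.2 in the same medium, and let them double before adding galactose to 2%. Expect GFP within two to four hours, and image synuclein at four to eight. Use filter-sterilized sugars, since autoclaving can break them down.

To salvage today's cultures, wash twice in sugar-free medium and resuspend in 2% galactose medium. Induction after glucose is slow and uneven, so allow overnight and use this only to check the constructs.

For toxicity, four hours is short even with good induction. Spot fivefold dilutions of raffinose cultures onto glucose and galactose plates, and compare after two to three days at 30 °C. Include plain GFP in every mutant, since some may grow poorly on galactose anyway.

If plain GFP stays dark after raffinose, try fresh galactose and check the microscope with a known fluorescent sample. Then confirm that your parent strain grows on galactose, because some lab backgrounds carry GAL mutations.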